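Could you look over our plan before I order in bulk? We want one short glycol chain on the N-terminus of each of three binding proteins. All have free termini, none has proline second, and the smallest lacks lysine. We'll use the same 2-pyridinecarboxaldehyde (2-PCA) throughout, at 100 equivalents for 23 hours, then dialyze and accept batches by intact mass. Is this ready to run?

You are giving a large excess of reagent a long time with complicated molecules, and counting on one reaction. Other susceptible groups can react too, making products that pass for the intended one. Aryl azides are an example: supposedly idle until given their click chemistry partners, they can, at millimolar levels, attach to an unusually reactive cysteine.

Your aldehyde likewise meets the whole protein surface, and intact mass only counts attachments. Any misplaced label would inflate your apparent N-terminal yield. Indeed, 2-PCAs can form adducts that survive dialysis and involve neither the terminus nor lysine, though how often is unknown. Even on your smallest protein, one label doesn't establish the site.

Hold the order, because selectivity and stability depend on the pairing. Screen each protein at 50 µM in phosphate, pH 7.5, at 37 °C, with two different 2-PCAs and a triazolecarbaldehyde. Take spectra before and after 24 hours of dialysis at 4 °C. If multiple labels persist, map the singly labeled fraction by tandem mass spectrometry or change reagent. Follow label loss for up to a week, then buy whatever leaves each protein with the most correctly placed single label.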